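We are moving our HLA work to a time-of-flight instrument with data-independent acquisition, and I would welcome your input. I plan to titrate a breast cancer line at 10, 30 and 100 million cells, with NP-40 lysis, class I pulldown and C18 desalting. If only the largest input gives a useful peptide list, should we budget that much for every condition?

That budget could mistake suppressed signal for missing peptide. C18 carries over detergents and polymers that suppress ionization, whatever the acquisition mode. Use a polyhydroxyethyl aspartamide (PHEA) hydrophilic interaction tip, which roughly triples identifications in heavily contaminated cell-line preparations. Dissolve dried peptides in 10 µl of 200 mM ammonium formate, add 90 µl acetonitrile and load the equilibrated tip. Wash with 100 µl of 90% acetonitrile, 20 mM ammonium formate, pH 3. Elute twice with 100 µl of 50% acetonitrile, 0.2% acetic acid. Set your budget from the PHEA-cleaned titration.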